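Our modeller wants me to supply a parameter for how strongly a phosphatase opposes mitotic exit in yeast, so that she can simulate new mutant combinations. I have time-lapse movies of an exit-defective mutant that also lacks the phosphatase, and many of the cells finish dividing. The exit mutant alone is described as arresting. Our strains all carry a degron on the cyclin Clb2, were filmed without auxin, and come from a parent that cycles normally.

I should measure Clb2 and film tagged and untagged versions of both mutants before sending any parameter. An idle degron can remove perhaps nine tenths of a protein, even without TIR1, though ours may be harmless. Reduced cyclin could leave the parent cycling yet release the arrest, so using one background throughout settles nothing, and every simulation would inherit my mistake. I will probe stage-matched tagged and untagged samples with anti-Clb2. The parameter will come from the untagged strains, using the fraction exiting in the double mutant minus that in the exit mutant.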